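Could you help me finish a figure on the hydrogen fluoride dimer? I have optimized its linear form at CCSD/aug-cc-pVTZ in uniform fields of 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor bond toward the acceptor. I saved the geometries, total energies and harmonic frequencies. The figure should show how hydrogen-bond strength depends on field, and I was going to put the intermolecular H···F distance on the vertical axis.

Put binding energy on that axis, because the distance can plateau while binding strengthens. Optimize a lone molecule in each field, with its dipole aligned, and plot D(F) = 2E_monomer(F) − E_dimer(F) using basis-extrapolated CCSD(T) energies. A zero-field monomer would make the molecules' own stabilization by the field count as binding.

Add a panel showing the donor H–F stretching shift, ν(F) − ν(0), with the lone molecule's shift as a control. A growing red shift qualitatively supports strengthening above about 0.5 V/Å. Near that field it can appear with little change in binding, so let D decide.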